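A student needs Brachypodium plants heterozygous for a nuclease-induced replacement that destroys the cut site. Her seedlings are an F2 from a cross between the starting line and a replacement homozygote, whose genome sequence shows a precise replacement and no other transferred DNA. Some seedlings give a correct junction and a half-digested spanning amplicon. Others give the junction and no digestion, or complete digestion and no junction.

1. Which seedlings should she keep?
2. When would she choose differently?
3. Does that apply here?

1. Keep the half-digested, junction-positive seedlings, which carry one original and one replaced allele.

2. Among primary transformants whose donor carries the target's promoter, that pattern often reflects recombined donor elsewhere or changes outside the germline. Fully resistant plants with any junction, even an oversized one, would then go first, because they probably experienced stronger cutting.

3. It does not. These seedlings inherited a verified allele through the germline, with no stray donor or nuclease gene. The digest simply counts alleles, and about half the F2 should be the heterozygotes she wants.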